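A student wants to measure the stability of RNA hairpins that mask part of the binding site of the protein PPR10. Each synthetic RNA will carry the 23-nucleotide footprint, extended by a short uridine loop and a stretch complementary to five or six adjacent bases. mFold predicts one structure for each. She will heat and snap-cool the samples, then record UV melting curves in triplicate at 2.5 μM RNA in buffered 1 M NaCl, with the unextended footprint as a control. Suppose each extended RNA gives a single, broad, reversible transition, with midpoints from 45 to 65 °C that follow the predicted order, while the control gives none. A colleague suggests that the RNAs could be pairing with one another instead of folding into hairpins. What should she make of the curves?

If these measurements turned out wrong despite clean controls, where would I look? The unextended footprint lacks the complementary stretch, so it can form neither the hairpin nor the corresponding dimer, and its flat curve cannot distinguish them. Reversibility fits both, and so does the predicted order, because both use the same base pairs. The colleague has therefore identified something the controls cannot see, and 1 M NaCl does help strands associate.

How much dimer would I expect, though? A dimer contains two short stems separated by an internal loop of uridines, so it has essentially the same pairing as two hairpins. It gains by replacing two hairpin loops with one internal loop and an association penalty, a net advantage of roughly 3 to 5 kcal/mol. At 2.5 μM, bringing two strands together costs about 8 kcal/mol more than under standard conditions. That leaves dimer at roughly a percent or two at most, with warming favouring it less, whereas it would need to be a sizeable fraction to distort the midpoints. Snap-cooling also favours hairpins, which close far faster than dilute strands can meet.

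The curves agree with this. A five- or six-pair hairpin has a modest melting enthalpy and should melt broadly, and midpoints of 45 to 65 °C are reasonable in this salt. A dimer melting both stems together would tend to give a sharper transition, and a substantial mixture might show a shoulder or a second one.

I would have her read the curves as melting of the intended hairpins, with stabilities in the predicted order, and fit them to a unimolecular two-state model, taking care over the baselines. The values apply to 1 M NaCl and will be somewhat lower in a typical binding buffer. If she wants direct confirmation, a melt at tenfold higher concentration should leave the midpoint unchanged, whereas a dimer's would rise by several degrees.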